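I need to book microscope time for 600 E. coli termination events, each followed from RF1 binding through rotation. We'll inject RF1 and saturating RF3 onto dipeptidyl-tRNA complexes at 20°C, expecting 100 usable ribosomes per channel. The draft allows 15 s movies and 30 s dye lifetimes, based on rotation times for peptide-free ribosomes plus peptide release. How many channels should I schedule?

Before dividing 600 by 100, I notice that the window for a first-time process comes from a rerun. Reruns can lack a stage, and a window sized for them keeps only the quickest first-timers. My six channels would yield too few rotations, and those few would look misleadingly fast.

In this system the missing stage is an activation between real termination and rotation, about 30 s at 20°C. Why it occurs is unknown. It is independent of RF3, much slower than peptide release, and absent when RF1 rebinds. Most ribosomes would therefore outwait my movie. Even with unlimited recording, a 30 s dye lifetime would lose half the events and halve the apparent mean.

I'll first book a session to get dye lifetimes near 300 s. Then I'll schedule eight channels, allowing for remaining losses, each filmed for six minutes at 10 frames per second, and count only first bindings toward the 600.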